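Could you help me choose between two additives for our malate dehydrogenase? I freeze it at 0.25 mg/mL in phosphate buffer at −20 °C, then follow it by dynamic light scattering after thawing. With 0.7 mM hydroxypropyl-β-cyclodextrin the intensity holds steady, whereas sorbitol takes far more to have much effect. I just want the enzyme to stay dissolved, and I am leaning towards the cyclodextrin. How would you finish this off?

Spin down your thawed samples and measure what remains dissolved. Read the supernatant's protein absorbance, A, against never-frozen enzyme, A₀, and take 1 − A/A₀ as the fraction precipitated. Use an ultracentrifuge if possible, as a benchtop run can miss material.

Until then, your recovery is unknown. Steady intensity is also what you would see if most of the enzyme had already aggregated and cyclodextrin only prevented further growth. Look at your earliest radii for a stationary population near a micron, avoiding the number-weighted view.

I would not reject 0.7 mM merely for being low, because such doses help certain proteins. However, preventing precipitation can take roughly a hundred times more. Freeze both additives from 0.1 mM to about 100 mM, going higher if loss persists, and choose a condition where nothing is lost. Sorbitol could win despite its unimpressive traces.

Evidence for these ranges comes from few proteins, so trust your own series. Then compare the winner with unfrozen enzyme by circular dichroism and an activity assay, since solubility guarantees neither folding nor function.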